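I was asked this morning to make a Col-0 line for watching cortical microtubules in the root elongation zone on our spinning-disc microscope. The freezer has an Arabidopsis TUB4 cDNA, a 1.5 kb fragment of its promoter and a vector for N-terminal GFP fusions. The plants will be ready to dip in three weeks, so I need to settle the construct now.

If I assemble these parts unchanged, I should expect filaments in shoots and cytosolic glow in roots, however many lines I screen. Switching to 35S would cost me seedling health. So I'll first mutate the phosphorylation site Thr166 to alanine, numbering from tubulin's own methionine, because that gets the fusion into root microtubules. I'll keep the native promoter and choose among about ten lines by looking for crisp filaments in elongating root cells. Growth is reportedly normal, but that evidence is qualitative, so I'll check elongation, skewing and twisting against Col-0.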